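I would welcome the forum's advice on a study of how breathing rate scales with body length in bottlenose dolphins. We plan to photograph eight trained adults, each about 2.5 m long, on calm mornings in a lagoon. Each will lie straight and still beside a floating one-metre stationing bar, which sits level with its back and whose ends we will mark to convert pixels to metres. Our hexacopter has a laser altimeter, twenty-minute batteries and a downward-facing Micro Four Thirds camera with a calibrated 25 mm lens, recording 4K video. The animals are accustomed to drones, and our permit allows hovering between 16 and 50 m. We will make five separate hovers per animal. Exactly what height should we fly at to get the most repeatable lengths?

Our first instinct would be to fly low for the most pixels, so let's see whether the usual reasons for going higher apply to us.

Extra height helps when scale comes from an altimeter, because a fixed height error becomes a smaller fraction of the range. But we take our scale from a bar in the same frame, so that error drops out. A bar at a different level from the animal would also favour height, but ours is level with the back.

Could we run out of frame? Assuming video uses the full sensor width of about 17.3 mm, at 16 m we cover 16 × 17.3 / 25 = 11.1 m across, and 11.1 × 9 / 16 = 6.2 m the other way. That comfortably holds a stationary 2.5 m dolphin and the bar, even with some cropping or drift. We can keep both near the centre, and our calibration handles lens distortion.

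Might we disturb the animals or the water? They are used to drones and trained to lie still, and downwash should be slight from 16 m on a calm morning. Small changes in posture will remain, but climbing won't remove them.

That leaves how precisely we can mark the endpoints, especially on the short bar. With 3,840 pixels across, it spans about 3,840 / 11.1 = 346 pixels at 16 m, against 346 × 16 / 50 = 111 at 50 m. A one-pixel error in the bar therefore shifts the dolphin's length by 250 / 346 = 0.7 cm when low, and 250 / 111 = 2.3 cm when high.

So we should fly at 16 m, adding only the margin our height hold needs to stay within the permit. We can be quite confident that going higher won't improve repeatability, although posture may vary enough between hovers to hide the cost of an extra metre or two.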